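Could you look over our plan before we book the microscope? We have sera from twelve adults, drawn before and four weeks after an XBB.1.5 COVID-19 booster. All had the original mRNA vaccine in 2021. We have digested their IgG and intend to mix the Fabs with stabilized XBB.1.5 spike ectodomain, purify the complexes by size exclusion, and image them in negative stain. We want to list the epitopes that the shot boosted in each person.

Add ancestral spike, plus variants your donors probably caught. The booster can recall memory B cells through avidity even when their monovalent Fabs bind XBB.1.5 too weakly to survive purification. Those Fabs may stay on the older spike.

Complex both bleeds with each spike separately, since the variants look alike in stain. Compare before with after on each antigen, because only that baseline separates boosting from existing immunity. Then combine sites that appeared or increased on any spike. Evidence for such misses is thin, so check additional sites by competition assays on paired sera.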